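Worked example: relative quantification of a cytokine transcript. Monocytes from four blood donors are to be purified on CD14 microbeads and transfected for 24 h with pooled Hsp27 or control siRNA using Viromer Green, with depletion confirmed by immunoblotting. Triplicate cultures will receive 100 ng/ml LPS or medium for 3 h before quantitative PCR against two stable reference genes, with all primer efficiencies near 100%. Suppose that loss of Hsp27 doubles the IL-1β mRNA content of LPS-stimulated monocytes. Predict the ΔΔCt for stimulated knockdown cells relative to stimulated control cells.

With efficiencies near 100%, I expect twice the template to cross threshold one cycle earlier, while the stable references stay put.

I should check the cells, though. Routine siRNA transfection was worked out largely in immortalized lines, and it relies on cells mostly ignoring the RNA and its carrier. Primary monocytes have TLR8 and cytosolic RNA sensors, so transfection could itself induce IL-1β. However, both groups receive the same beads, carrier and siRNA treatment, so shared activation is present on both sides of the comparison. To distort the ratio, one pool would have to stimulate or prime the cells considerably more than the other. Three hours of 100 ng/ml LPS typically raises this transcript by roughly a hundredfold or more, which should dwarf residual activation a day after transfection. The medium-only cultures would also reveal an unusually stimulatory pool, so I see little reason to adjust the prediction.

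Taking ΔCt as IL-1β Ct minus the mean reference Ct, and subtracting stimulated control from stimulated knockdown within each donor, I predict ΔΔCt = −log₂(2) = −1, corresponding to a relative expression of 2.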